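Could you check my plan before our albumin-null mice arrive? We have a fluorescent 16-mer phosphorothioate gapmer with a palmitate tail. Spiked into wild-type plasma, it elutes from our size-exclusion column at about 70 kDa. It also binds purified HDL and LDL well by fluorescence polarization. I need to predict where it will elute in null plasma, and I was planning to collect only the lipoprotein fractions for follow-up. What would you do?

Predicting a move to lipoproteins could overestimate carrier size severalfold and send your main peak to waste. Expect it to stay at 60–80 kDa. The phosphorothioate backbone itself binds proteins, including histidine-rich glycoprotein (HRG), which is scarce but binds tightly and elutes near albumin.

1. Measure Kd for conjugated and unconjugated gapmer, using 2 nM probe, against albumin, HRG, transferrin, HDL and LDL.
2. Give each carrier a weight w = C/Kd, where C is its molar concentration of binding sites. Its share at trace probe is about w/(1 + Σw). HRG at 1 µM with a Kd of a few nanomolar weighs a few hundred, whereas each lipoprotein may weigh only tens.
3. Drop albumin, insert concentrations measured in null plasma, where many proteins roughly double, and sum the shares by elution window.
4. Collect the whole profile from both plasmas, with free probe and unconjugated controls.

The evidence for this expectation is thin and HRG is unconfirmed, so identify the carrier by selective depletion and add-back. Even your wild-type peak does not prove albumin binding.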